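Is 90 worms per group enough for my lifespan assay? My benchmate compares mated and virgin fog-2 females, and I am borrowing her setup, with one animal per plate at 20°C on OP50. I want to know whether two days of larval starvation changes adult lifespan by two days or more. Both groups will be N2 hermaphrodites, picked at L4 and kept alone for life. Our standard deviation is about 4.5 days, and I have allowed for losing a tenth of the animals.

**Best answer:** Yes, the usual allowance is a reasonable starting point.

Your benchmate needs a much larger one. Spermless females that never mate can lose over half their number to vulval rupture, in which the intestine extrudes through the vulva. A day with males nearly abolishes rupture, but can supply enough sperm for reproduction to outlast reliable egg laying, so about half are lost to internal hatching. She should expect only 40–45% of either group to die of old age. Results differ between laboratories, so she should check that in a pilot.

Your animals are N2 hermaphrodites kept alone. They make their own sperm and receive no extra from males, so neither condition applies. Expect about nine in ten to die of old age, and proceed as usual.

1. Calculate the deaths required. For 80% power at two-sided 5% significance, use 16 × (standard deviation / difference)². You need 16 × (4.5 / 2)² = 81 per group.
2. Divide by expected retention. That gives 81 / 0.9 = 90 animals per group, as you proposed. You have no failed matings to allow for.
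3. Define internal hatching, rupture and desiccation on the plate wall before starting, and record the day and cause of every loss.
4. Check your retention against earlier assays or a pilot followed until the last death. Include starved animals, since a treatment can change losses.
5. Tabulate exclusions by cause and group at the end, to confirm that they are few and similar in kind.
6. Compare survival with those losses censored, then check that counting hatching and rupture as deaths leaves the conclusion intact.

Go ahead with 90 per group. Sharing her plates and temperature gives you no reason to double your cohort.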